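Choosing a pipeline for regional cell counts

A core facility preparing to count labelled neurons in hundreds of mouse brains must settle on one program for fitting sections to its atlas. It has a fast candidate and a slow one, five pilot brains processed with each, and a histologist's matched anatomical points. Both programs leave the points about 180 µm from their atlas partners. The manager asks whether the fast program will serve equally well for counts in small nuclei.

A tie on this score does not establish equal accuracy. Both scores contain the same histologist's error, which can be several times that of a good registration and can hide a difference large enough to move cells between nuclei. Her repeatability is no safeguard, since she may be reproducibly wrong. Evidence on the usual size of this effect is thin, so measure it locally before choosing.

1. Ask her for about 20 landmarks distributed throughout the atlas volume.
2. Generate oblique atlas slices at the facility's typical angle and spacing, omitting partial ones at the ends.
3. Perturb each with a random rotation and shift, taking 2.5° and 10 pixels as adjustable limits. Change the contrast and add nonrigid warps from both programs' pilot registrations. Store everything to define the true mapping G.
4. For each landmark a, find its true position s on the nearest slice. Confirm that G returns it within half a section interval.
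5. Obtain each program's mapping T using production settings, including the search for angle and planes.
6. Collect her marks h on the unregistered simulation and several pilot brains. She selects the sections without access to transforms or results.
7. Calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in three dimensions, scaled by voxel size. Present these distributions alongside each real brain's score, identified as combined error.

If the pilot scores are close to her own error, the tie probably reflects the limit of her marking. Simulated algorithm error then offers a comparison free of that limit. If they greatly exceed it, examine overlays for failed alignment or ambiguous structures. Subtracting her error from the pilot scores is unreliable, because the estimates are noisy and come from different conditions.

When judging suitability for small nuclei, expect worse performance than simulated. Real brains have individual anatomy, tears and deformations that neither program may represent.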